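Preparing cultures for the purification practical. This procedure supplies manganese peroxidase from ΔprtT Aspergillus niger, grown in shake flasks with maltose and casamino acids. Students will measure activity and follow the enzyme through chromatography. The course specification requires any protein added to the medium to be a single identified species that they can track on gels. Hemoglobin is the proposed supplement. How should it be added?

Where mixtures are acceptable, cheaper soy or milk can replace hemoglobin in this host, subject to a strain check because labs' results vary. This practical requires one identified protein, so hemoglobin remains the right choice.

1. Sterilize it through a 0.2 μm filter, because autoclaving more than halves the activity obtained.
2. Add it to cooled medium at 2.5 g/L, which raises activity many-fold.
3. Subtract readings from untransformed host grown in the same medium, because hemoglobin can mimic peroxidase.
4. Harvest the supernatant and use it for the class.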